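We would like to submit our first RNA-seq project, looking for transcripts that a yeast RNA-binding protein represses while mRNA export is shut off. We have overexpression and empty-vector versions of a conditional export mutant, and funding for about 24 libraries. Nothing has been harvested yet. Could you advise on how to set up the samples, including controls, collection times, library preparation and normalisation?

I would use two strains (mutant and isogenic wild type), two plasmids (overexpression and empty vector) and two collections (before and after the shift), with three independent transformants each. That makes 24 libraries. Assuming your mutant is temperature sensitive, the wild type is worth adding because it separates export effects from heat shock.

Pilot this before committing, because the nuclear exosome can degrade retained mRNAs even with empty vector, leaving too little to show repression. Choose the time by qPCR at 0, 15, 30, 60 and 120 minutes, including a known target if you have one. Take the earliest point at which oligo(dT) FISH shows nuclear accumulation, old cytoplasmic mRNA has largely decayed and the empty-vector signal could still show a severalfold drop, perhaps 30 to 60 minutes. Confirm overexpression by western blot, and if it is inducible, induce before shifting and treat the empty vector identically.

If targets fall too low, try deleting the exosome nuclease gene RRP6. This may not work for every transcript or strain, so check that it restores the empty-vector signal, that RNA stays nuclear and that your protein still represses before the shift. If so, sequence the double mutant and rrp6Δ alone as your two strains.

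Grow cells in selective medium at 25°C to an OD600 near 0.5, shift by mixing with prewarmed medium, and harvest quickly into liquid nitrogen. Process each replicate as a complete set of eight conditions, and freeze spare pellets and extra time points.

Request stranded libraries with yeast-compatible rRNA depletion, because export blocks alter poly(A) tails and would bias oligo(dT) selection. About 1 µg of DNase-treated RNA and 15 to 20 million paired reads per sample is ample.

For normalisation, add a fixed proportion of S. pombe cells, around 5 to 10% by cell count, before extraction, and check that the depletion covers both species. Standard normalisation would conceal a global fall in mRNA. Use spike-in size factors in DESeq2, compare overexpression with vector in each condition, and test the interaction terms to see whether repression changes with the block.

If timing matters more than export specificity, use only the mutant, with both plasmids, three times and four replicates. Either way, follow up hits with 4-thiouracil labelling or a binding-defective protein, since abundance alone cannot establish direct repression.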